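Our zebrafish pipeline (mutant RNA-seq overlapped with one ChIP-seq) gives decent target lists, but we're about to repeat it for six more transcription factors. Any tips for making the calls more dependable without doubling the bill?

I'd spend less on read depth and more on replication and timing. Your weakest links are probably the single ChIP, which can't show which peaks reproduce, and the mutant RNA-seq, which mixes direct effects with altered development.

For binding, run two or three biological replicates per factor. CUT&RUN can make that affordable, since it needs about 100,000 cells and 5 to 10 million read pairs, but pilot it against your existing ChIP first. If it disappoints, stay with duplicate ChIPs at about 20 million reads each and share inputs across matched chromatin preparations. Include mutant embryos as a specificity control, or untagged embryos if you use a tag. One common knock-in tag saves validating six antibodies, although making the lines takes months.

For expression, use 3' RNA-seq at 5 to 10 million reads per sample, with four clutches and 10 to 20 embryos per pool. Compare mutants with stage-matched siblings soon after the factor becomes active, before a phenotype appears. Dissect or sort if it is expressed in few cells. Maternal product can hide early targets, and nonsense alleles can trigger compensation by related genes, so check both before choosing your mutants.

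One duplicate ATAC-seq experiment per stage, or matching DANIO-CODE data, will help you assign enhancers for all six factors. Rank genes by reproducible binding, a motif near the summit and expression change. Keep responsive genes with a good motif but no peak as a separate tier of possibly direct targets, because even well-replicated binding assays miss real sites. Checking any published ChIP data for those genes, and counting how many established targets your own peaks recover, costs nothing. Be wary of motif-free peaks shared by all six factors, which are often artefacts.

Put any savings into testing three to five sites per factor with motif-mutant reporters or CRISPR disruption. Take one factor through the whole process before ordering for the rest, and freeze spare embryos from every clutch so that a failed library doesn't mean new crosses.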